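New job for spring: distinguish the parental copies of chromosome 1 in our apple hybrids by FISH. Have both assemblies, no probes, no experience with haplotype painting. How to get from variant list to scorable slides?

I'd design two oligo paints from the assemblies, since single SNPs discriminate poorly. Choose roughly 45 base targets unique to one parent, or spanning indels or at least three to five SNPs. Screen against both genomes with Chorus2 or OligoMiner, removing repeats and matches to apple's duplicated segments.

Aim for 5,000 to 10,000 oligos per haplotype, and plot coverage before ordering. Give each pool its own primers and dye, and include a shared chromosome 1 marker. Below roughly 0.1 oligo per kb, give each pool two unique 35 base flanks and amplify with labelled primers. Denature the product with four secondaries (both flanks and their reverse complements, labelled at both ends) to brighten both strands. This needs testing in apple, with a few dense clusters as your fallback.

Prepare enzyme digested root or shoot tip spreads, and hybridize about 20 pmol per pool overnight at 37 °C in 50% formamide, 2× SSC and 10% dextran sulfate. Test each parent first, raising wash stringency until the wrong colour fades, then score colour ratios in about 20 metaphases per hybrid.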